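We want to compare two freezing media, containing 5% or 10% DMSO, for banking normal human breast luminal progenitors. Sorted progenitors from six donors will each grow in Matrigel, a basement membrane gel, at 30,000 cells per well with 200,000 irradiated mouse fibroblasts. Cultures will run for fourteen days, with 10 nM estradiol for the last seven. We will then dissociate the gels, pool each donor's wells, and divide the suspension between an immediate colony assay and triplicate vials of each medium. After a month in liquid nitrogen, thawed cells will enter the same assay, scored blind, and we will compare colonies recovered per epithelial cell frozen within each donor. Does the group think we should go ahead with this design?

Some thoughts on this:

Over fourteen days in Matrigel, luminal progenitors will both divide and differentiate, and estradiol may shift that balance. The material frozen will therefore be a mixture in which only some epithelial cells still form colonies. This could distort the comparison if each medium received a different mixture, but each donor's wells are pooled before division. Both media start with the same progenitor frequency, and the immediate assay measures the colony-forming activity present at the time of freezing.

Irradiated fibroblasts stop dividing but continue to consume nutrients and secrete factors, and they gradually die. At nearly seven per seeded progenitor, they could influence growth considerably, and some will persist into the suspension. Their influence on the culture precedes the split, however, and carryover is equal between media. They cannot produce epithelial colonies, and expressing recovery per epithelial cell keeps them out of the denominator.

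Dissociation stresses cells, and DMSO can injure them while the suspension is liquid, with some deaths delayed until hours after thawing. An immediate viability count could consequently flatter one medium. Colony formation requires survival and repeated division, so it captures that delayed loss, while dividing by cells frozen also captures cells destroyed outright. Any greater toxicity at 10%, or weaker protection from ice at 5%, is part of the difference being sought. Chemical change is negligible at liquid nitrogen temperature, so a month is a reasonable test of banking.

Donors may differ widely in growth and cloning efficiency, but comparing media within each donor removes those baseline differences. Triplicate vials average out handling variation, and blind scoring protects judgements about borderline colonies. Six donors should reveal a sizeable, consistent advantage, which is the kind that would determine the choice of medium.

None of these concerns is likely to bias the result, and there is good reason for confidence in the comparison. The group should go ahead with the design as it stands.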